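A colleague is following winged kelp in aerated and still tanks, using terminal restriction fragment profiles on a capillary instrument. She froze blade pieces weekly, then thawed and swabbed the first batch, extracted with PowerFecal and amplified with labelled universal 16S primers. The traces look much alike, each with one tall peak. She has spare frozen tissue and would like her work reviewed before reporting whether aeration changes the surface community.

Repeat the recovery by washing the spare tissue. Swabs tear host cells and bead-beating kits can increase chloroplast carryover, so that peak may be kelp. Agitate pieces in sterile phosphate-buffered saline containing 1% BFR Peroxyvir, a detergent–enzyme cleaner (two hours, 25 °C, 180 rpm). Remove debris (300 × g, 15 minutes), then harvest bacteria from the supernatant (10,000 × g, 10 minutes). Extract with QIAamp Fast DNA Stool, accepting scant DNA in exchange for fewer inhibitors. The benefit for fingerprints is inferred, so sequence a few old and new amplicons to compare their chloroplast content.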